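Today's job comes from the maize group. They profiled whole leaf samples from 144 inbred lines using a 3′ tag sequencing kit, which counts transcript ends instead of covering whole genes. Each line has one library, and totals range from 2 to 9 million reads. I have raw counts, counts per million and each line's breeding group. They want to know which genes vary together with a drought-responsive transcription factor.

Counting tags still leaves me dividing every gene by one number per sample. That works only for genes whose counts are proportional to the total. Flatter genes acquire a negative depth trend, while steeper ones keep a positive trend. Genes leaning the same way as my transcription factor would climb the ranking, and real partners leaning the other way could disappear. I do not know how large this is for this kit, and a tidy PCA would not tell me.

So I will compute L, the log total of filtered raw counts, and take every normalized gene's Spearman correlation with it. With 144 lines, roughly 95% should sit inside ±2/√144, or ±0.17. I will examine both tails and plot the transcription factor against L.

If dependence is negligible, counts per million will do. Otherwise, I can regress each gene's log expression on L and rank partners using the residuals. I must first check whether breeding groups differ in depth, since I could remove real biology. The leading partners should then be confirmed by qPCR.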